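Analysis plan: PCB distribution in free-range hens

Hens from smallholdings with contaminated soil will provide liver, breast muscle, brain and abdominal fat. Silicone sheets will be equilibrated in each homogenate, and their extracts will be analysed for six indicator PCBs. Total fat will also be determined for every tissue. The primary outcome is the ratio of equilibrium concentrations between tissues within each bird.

Absorbed lipid inflates sheet concentrations, and uptake can differ twofold or more between organs without tracking fat content. We will therefore correct every sheet individually. Each will be weighed clean (m), then wiped, water-rinsed, dried and reweighed after exposure to give its fractional gain, f. Polymer concentration will be C = A / [m(1 + Kf)], where A is the blank-corrected amount and K the congener's lipid/silicone partition coefficient. The limited marine mammal evidence may not transfer to hens, so blanks and replicates will check our gains. Ratios will be reported with and without correction.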